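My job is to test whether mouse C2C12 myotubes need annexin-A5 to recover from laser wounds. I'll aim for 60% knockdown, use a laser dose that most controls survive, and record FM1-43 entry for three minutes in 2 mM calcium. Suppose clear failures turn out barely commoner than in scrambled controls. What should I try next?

People will suspect that the laser overwhelms both groups, but most controls survive this dose. What bothers me is letting an easy test vouch for a harder one, since weakened systems can pass the first alone. An altered enzyme can look normal on gels yet appear mostly as free dimers instead of filaments by electron microscopy, possibly because its contacts fail during dilution or freezing.

Likewise, avoiding a flood of dye is easier than surviving, so I might wrongly dismiss annexin-A5. In human myotubes, partial annexin-A6 knockdown can leave about half the traces unclassifiable. Findings vary between labs, and for my cells it's only a suspicion.

To settle it, I'll score each cell's fate. I'll transduce about eight hours into differentiation, since depleted myoblasts may not fuse, and photograph numbered myotubes on gridded glass before wounding and an hour afterwards. Provided unwounded neighbours stay attached and remaining cells are viable, I'll compare the fraction of all wounded cells missing in each group.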